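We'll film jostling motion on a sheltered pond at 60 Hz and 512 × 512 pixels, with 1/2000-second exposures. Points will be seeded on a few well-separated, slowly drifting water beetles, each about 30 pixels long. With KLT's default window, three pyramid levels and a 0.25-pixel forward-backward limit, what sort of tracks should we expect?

Blur would be the usual concern, but your short exposure freezes such slow movement. The watery setting does bring to mind tracking a texture with no stable landmarks. There, similar and changeable features probably get confused, giving false jumps that inflate velocity variance. Ripples alone therefore call for a 129-pixel window, one level and an 8-pixel limit.

Your points, though, sit on beetles. Each has a solid outline that nearly spans the window and persists between frames, with no twin close by. Distinct objects like these are what the ordinary settings suit.

Expect continuous tracks that stay with each animal, ending if it dives or leaves the view. Go ahead with the 31 × 31 window, three levels and the 0.25-pixel limit.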